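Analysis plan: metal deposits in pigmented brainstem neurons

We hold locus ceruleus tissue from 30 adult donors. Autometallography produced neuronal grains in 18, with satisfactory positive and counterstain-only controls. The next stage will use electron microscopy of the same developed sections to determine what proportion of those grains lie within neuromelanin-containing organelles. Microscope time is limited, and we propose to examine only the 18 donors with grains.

We will proceed with these 18 donors. Selection by staining misleads when the follow-up measures an element in every chemical form, as laser ablation ICP-MS does, because unstained tissue can hold metal that never develops. Our outcome is the position of the developed grains themselves, so such metal cannot affect it.

We will sample stained neurons systematically, divide grains inside the organelles by all grains counted for each donor, and summarize those proportions with a confidence interval. Conclusions will concern stainable deposits, without assigning them to an element.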